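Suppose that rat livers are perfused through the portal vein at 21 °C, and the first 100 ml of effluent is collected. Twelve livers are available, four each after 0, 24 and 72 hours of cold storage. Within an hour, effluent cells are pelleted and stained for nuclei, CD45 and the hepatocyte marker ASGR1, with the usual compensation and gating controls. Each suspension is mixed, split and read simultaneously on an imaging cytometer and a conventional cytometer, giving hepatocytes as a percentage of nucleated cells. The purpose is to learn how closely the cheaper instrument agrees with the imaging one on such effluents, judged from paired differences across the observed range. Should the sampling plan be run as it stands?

The first thing I wonder about is what comes out of a liver after 72 hours in the cold. I'd expect leukocytes, detached endothelium, damaged hepatocytes and membrane blebs, some carrying ASGR1. The nuclear stain excludes free blebs, but a fragment stuck to another cell could still pass as a hepatocyte. CD45 helps when that cell is a leukocyte, though less so when it is endothelial, and images may reveal mistakes that the conventional instrument cannot see. So the two could well disagree. But that is the disagreement you want to measure, and cleaner samples would hide it.

Could the collection distort things? Perfusion at 21 °C and taking only the first 100 ml will influence which cells appear, and pelleting may lose fragile ones. That would matter if you were estimating injury to the whole liver. Here it all happens before the split, so both instruments receive the same population. Hepatocytes settle quickly and damaged cells deteriorate, but mixing and simultaneous reading give neither aliquot a head start. Any loss of large cells within one instrument's fluidics is part of its performance.

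Then there is the range. Storage might not spread the percentages as widely as you hope, and fresh livers may shed very few hepatocytes. At 1%, counting 10,000 nucleated cells would give about 100 hepatocytes and roughly 10% relative counting error, so some scatter at the low end would be unsurprising. A narrow range would undermine a correlation, but paired differences remain meaningful, and you are only claiming agreement over the range you observe. Using three storage times gives you a sensible chance of covering both clean and debris-laden effluents.

That leaves whether twelve is enough. Each liver supplies one independent pair, so if the differences have a reasonably even spread, the 95% interval on the mean bias will be about 0.64 of their standard deviation either way. Each limit of agreement will be less certain, at about 1.1 standard deviations either way. That is coarse, but useful for seeing whether the cheaper instrument tracks closely or departs substantially, and four per group is no obstacle because you aren't testing storage effects.

I'd run the sampling plan as it stands.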